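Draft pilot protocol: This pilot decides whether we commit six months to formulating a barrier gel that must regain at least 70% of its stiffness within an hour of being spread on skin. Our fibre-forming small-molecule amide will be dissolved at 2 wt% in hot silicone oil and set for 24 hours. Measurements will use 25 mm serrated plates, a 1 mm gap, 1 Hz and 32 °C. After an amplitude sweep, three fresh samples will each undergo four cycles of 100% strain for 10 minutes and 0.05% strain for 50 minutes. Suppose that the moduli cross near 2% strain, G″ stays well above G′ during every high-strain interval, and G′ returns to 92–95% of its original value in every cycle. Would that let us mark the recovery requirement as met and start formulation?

Let's first ask whether the recovery could be false. Slip can mimic breakdown and healing, but we have serrated plates, and G″ stays well above G′ at fifty times the crossover strain. Evaporation could stiffen the sample if the silicone is volatile, but little edge is exposed, and we would expect drift across four cycles. Continued setting should also cause drift, and we have already waited 24 hours. The 0.05% probe is far below yielding, so it should hardly affect rebuilding. We can reasonably believe the gel recovers from this treatment.

What does the treatment leave intact, though? Oscillation softens the gel, but it also keeps returning the material to where it started. At 100% strain, the plate rim moves only 1 mm each way, with a peak shear rate of about 6 s⁻¹. That can loosen contacts between fibre clusters while leaving the fibres whole and beside their old neighbours. The serrations also shelter gel in their grooves, and yielding may concentrate in a thin layer. A dominant G″ tells us that something flows, without telling us how much structure was destroyed.

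Now let's compare spreading. If we assume a finger moving at 10 cm/s over a 0.1 mm film, we get 1,000 s⁻¹, and a single 5 cm stroke delivers 500 strain units in one direction. That could snap fibres, align them or squeeze oil out. This matters because our network was made by cooling a hot solution. If little amide dissolves at 32 °C, loosened contacts may heal quickly while broken fibres barely regrow. Our gel may still recover, but repeating the gentler cycle cannot establish that.

So we should not mark the requirement as met yet, and I am confident of that without predicting failure. We should first shear fresh samples continuously at a realistic spreading rate and duration, confirming that they stay in the gap, then follow G′ for an hour at 32 °C. If it regains 70% of its unsheared value, we start formulation.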